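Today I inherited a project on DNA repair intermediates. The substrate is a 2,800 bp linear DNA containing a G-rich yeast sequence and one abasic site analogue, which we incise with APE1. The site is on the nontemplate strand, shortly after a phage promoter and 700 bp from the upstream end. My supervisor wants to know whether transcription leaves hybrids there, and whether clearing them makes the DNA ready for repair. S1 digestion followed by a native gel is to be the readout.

There are two questions here, because losing the RNA and regaining the duplex are separate events. APE1 leaves a nontemplate nick. A hybrid starting there lifts a loose flap, which may base-pair internally and stay folded after RNase H has done its job. Simply expecting the S1 signal to vanish would mislead me, since clearing the hybrid could expose template that had been protected.

Before pipetting, I should model folding of the flap with DNA parameters. Stable hairpins would raise my suspicion, but no particular energy decides it. I also need a denaturing gel to show that incision is almost complete. The DNA is already linear, with conveniently unequal arms.

My layout will cross incised or unincised DNA with transcription or none, and give each combination four treatments: no nuclease, S1 only, RNase H only, and the pair. I must set S1 low enough to spare most of the incised, untranscribed material, or I will just be measuring cuts across the break.

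Timing matters most. Gap lifetimes are unknown, so I will deliver the pair simultaneously. Any sequential version gets several delays and a simultaneous reference.

With length L = 2,800, nick position n = 700 and hybrid length h of about 100–200, I predict a crisp product at n = 700 bp and a diffuse one at L − n − h, or 1,900–2,000 bp. I will infer a gap if strong products require incision, transcription and both nucleases. I still expect abundant full-length DNA and few breaks without incision. By itself, S1 should chiefly erase the slowly migrating material.

For the separate question of whether the RNA has gone, I will look for loss of the S9.6 supershift. I won't accept disappearance of a bisulfite footprint as proof of duplex. If the atomic force microscope is free, I will look for residual forks or blobs specific to incised molecules.

I am extrapolating from a single nicked plasmid region, with hairpins only inferred. A weakly folding flap might just close the gap.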